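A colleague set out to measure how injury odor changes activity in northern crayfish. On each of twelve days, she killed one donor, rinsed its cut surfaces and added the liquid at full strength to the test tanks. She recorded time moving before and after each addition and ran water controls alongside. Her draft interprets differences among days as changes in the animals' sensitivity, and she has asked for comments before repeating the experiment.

Reading those differences as changing sensitivity would credit the test animals with variation that might belong to the donors. Every date had its own donor, so no analysis can separate the two.

The repeat should draw on one frozen pool, which needs only a quarter of the donors. Freshness matters less than she assumed: the rinse keeps its activity for about a month at −20°C, and even a hundredfold dilution, or one donor per 10 L, elicits alarm.

She should chill three crayfish of both sexes for ten minutes, kill them by splitting the midline, and cut through both claw palms and three abdominal joints. Rinsing each face with 10 mL yields 300 mL altogether, to be filtered, mixed and frozen at once in daily amounts. Each thawed amount is diluted tenfold and used within about 3.5 hours, at 20 mL per 10 L of tank water.

Because experience elsewhere is mixed, she should verify the thawed batch against water from the first day to the last.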